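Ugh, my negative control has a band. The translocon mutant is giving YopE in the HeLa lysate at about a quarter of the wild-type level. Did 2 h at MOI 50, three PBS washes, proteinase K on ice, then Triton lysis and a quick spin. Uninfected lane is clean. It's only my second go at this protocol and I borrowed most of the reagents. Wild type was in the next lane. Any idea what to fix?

My best bet is bacterial carryover from that quick spin.

1. Spin at 16,000 g for 15 minutes at 4°C, take only the upper supernatant and spin again. Use 0.1% Triton, or digitonin if bacterial leakage persists.
2. The borrowed proteinase K may be weak, leaving secreted YopE on the cells. Try fresh enzyme at 100 µg/ml for 20 minutes, stopping with fresh PMSF before lysis.
3. Wild type may have spilled over, so leave an empty lane between them.

First, rerun your existing samples spaced apart and probe for a bacterial cytoplasmic protein such as DnaK. If the YopE band vanishes, it was spillover. If DnaK shows up, it's bacterial contamination, and YopE without DnaK most likely points to the digestion. If the band survives all three fixes, restreak the mutant and verify it by PCR. Then compare uptake by staining bacteria in different colors before and after permeabilizing. The mutant can't inject the Yops that block uptake, and any YopE it secretes once inside would escape proteinase K.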